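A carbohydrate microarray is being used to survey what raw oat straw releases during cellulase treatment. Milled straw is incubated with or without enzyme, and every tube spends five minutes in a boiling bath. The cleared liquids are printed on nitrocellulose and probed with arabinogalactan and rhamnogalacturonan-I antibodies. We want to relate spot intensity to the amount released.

In the linear range, intensity is S = k × f × R, where R is glycan released, f is the fraction remaining dissolved, and k is the detection response. Heating can push f well below one, probably by precipitating protein-linked glycans. Boiled controls suffer too, so they cannot reveal f. Recovering R therefore requires keeping f near one: chill the digests, centrifuge and filter cold, and freeze until printing. The loss is poorly quantified, so permit boiling only where heated and unheated no-enzyme controls match within replicate variation.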